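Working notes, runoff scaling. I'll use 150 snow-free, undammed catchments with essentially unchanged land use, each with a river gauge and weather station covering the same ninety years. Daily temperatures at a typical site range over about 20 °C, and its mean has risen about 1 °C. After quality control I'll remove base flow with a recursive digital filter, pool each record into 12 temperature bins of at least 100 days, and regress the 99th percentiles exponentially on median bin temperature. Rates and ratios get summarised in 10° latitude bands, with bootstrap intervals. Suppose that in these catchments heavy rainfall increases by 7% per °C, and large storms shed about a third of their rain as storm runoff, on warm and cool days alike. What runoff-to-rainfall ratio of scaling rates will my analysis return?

If large storms yield a third of their rain as runoff at every temperature, that third changes the intercept of a logarithmic fit and leaves the slope alone. The question is whether anything else separates the two records in a way that tracks temperature. Moving the ratio from 1 to 1.2 would take an extra 1.4% per °C, or roughly a 30% drift in runoff relative to rainfall across your 20 °C range.

Pooling ninety years could mix wet and dry decades, or shifts in a gauge's rating, into the temperature bins. However, the bins are sorted mainly by season and weather, with a spread about twenty times the long-term warming, so each draws on nearly all the decades. Both records also cover the same years, so a stormy decade enters both fits. Even a 10% drift in measured flow would be spread across the bins and barely tilt the slope. With land use unchanged and no dams, there is little to supply a larger one.

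The measurements also differ in kind: rainfall is caught at a point, whereas fast flow is integrated over a catchment, delayed and filtered. Constant proportional losses from these steps cancel. They would fail to cancel if, for example, warm storms were much more localised or their peaks more heavily smoothed. That could shift individual sites, but the stated constant runoff share limits the scope for it, and large storm peaks are fairly insensitive to base-flow removal. Snowmelt and seasonal soil drying, which could produce large differences, are excluded by your site selection and that same constant share.

Your analysis should return a ratio of about 1, with runoff and rainfall both scaling at roughly 7% per °C. Expect scatter among catchments and wider intervals in sparsely sampled latitude bands, but no substantial systematic excess for runoff.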